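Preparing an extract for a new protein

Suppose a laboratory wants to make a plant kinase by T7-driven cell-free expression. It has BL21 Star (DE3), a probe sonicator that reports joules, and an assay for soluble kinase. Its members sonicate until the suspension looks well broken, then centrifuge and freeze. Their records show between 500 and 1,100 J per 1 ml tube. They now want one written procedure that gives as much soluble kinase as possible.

The central decision is to choose sonication energy together with run-off, a warm incubation of the clarified lysate. Run-off is customarily omitted for BL21 Star, which is sound at optimal energy. At about double that energy the advice reverses, because the extract loses activity and run-off restores some of it. Incubation and spinning may remove interfering material released by harsh lysis, but that explanation is untested.

Resuspend each gram of cells in 1.3 ml of buffer. Sonicate 1 ml portions on ice with a 3 mm probe at 50% amplitude, alternating 10 seconds on and 10 off. Divide joules by milliliters to obtain the dose. About 270 J/ml is low, 540 is optimal and 1,070 is excessive. Other setups need their own calibration.

Bring DTT to 3 mM and centrifuge for 10 minutes at 12,000 × g and 4°C. After an optimal dose, flash-freeze the supernatant directly. After an excessive dose, hold it at 37°C for one hour, centrifuge as before, and flash-freeze aliquots of the new supernatant. With an unrecorded dose or an unfamiliar strain, treat half the batch each way and compare.

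To fix a permanent procedure, prepare twelve extracts covering half, one and two times the expected optimal energy, with and without run-off, from exponential and stationary cultures. Changing one factor at a time would conceal the reversal. Run triplicate reactions for 20 hours at 30°C and measure soluble kinase, since GFP may favor a different extract.

For every energy and harvest time, divide the yield with run-off by the yield without. Expect values above one at the highest energy. Test the interaction of energy and run-off by ANOVA, then verify the chosen conditions with a fresh preparation.

The evidence for this rescue is narrow, and its size is uncertain. Optimal sonication followed by direct freezing usually remains the best routine.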